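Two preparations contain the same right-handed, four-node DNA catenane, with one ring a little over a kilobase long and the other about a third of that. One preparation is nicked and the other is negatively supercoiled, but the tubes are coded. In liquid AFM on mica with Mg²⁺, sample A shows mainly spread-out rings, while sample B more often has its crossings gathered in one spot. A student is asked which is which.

**1. What would a quick assignment get wrong?**

It would call B supercoiled because B looks compact. On this surface, small supercoiled circles lose most of their plectonemic crossings. Since ΔLk = ΔTw + Wr stays fixed, the deficit moves into twist, and a stressed ring can lie open.

**2. Which sample is probably nicked, and why?**

B is the better candidate. Right-handed interlinking gives the larger ring positive writhe. With a nick, that ring can curl into a positive loop that the smaller ring encircles, drawing the crossings together. Negative supercoiling works against this curl, which fits the openness of A.

**3. How should the student check the answer?**

The student should image known nicked and supercoiled unlinked plasmids in the identical buffer and confirm that few plectonemes remain. Next, the student should classify every catenane by its crossing regions and branches, including untraceable molecules, and check the assignment on a gel. These checks matter because the reversal is known for only one geometry with Mg²⁺. It cannot be assumed for left-handed links, much larger rings or stickier surfaces.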